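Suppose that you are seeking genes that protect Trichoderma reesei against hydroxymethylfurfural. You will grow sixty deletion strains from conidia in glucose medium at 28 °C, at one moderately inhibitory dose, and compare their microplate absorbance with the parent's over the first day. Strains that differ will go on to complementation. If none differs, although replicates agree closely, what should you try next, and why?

Model answer: All sixty negatives would come from a single way of observing growth. Agreement among replicates shows that such a measurement is precise, but says nothing about defects that it doesn't register. Repeating it, or feeding it new candidates, would preserve any blind spot.

Here the observation is early turbidity, whereas the question concerns protection of a fungus that goes on to extend hyphae for days. The likely error is an undercount, with useful genes written off. There is a precedent in Neurospora crassa, where a deletion can be clearly sensitive to furfural on agar and yet resemble wild type in liquid microplates. The cause is unknown and the examples are few, so for another fungus and inhibitor this is a suspicion to be tested.

The next step is to compare formats using the same sixty strains, discarding none on absorbance alone. Establish a moderate and a strong dose with the parent, separately in liquid and on agar, since some differences appear at only one dose. Spot equal inocula with and without inhibitor in three independent replicates, and follow colony radius for several days. Record germination, delay and subsequent extension rate separately. Divide each mutant's treated rate by its untreated rate, then by the same ratio for the parent. A missed strain should score reproducibly below one, beyond the parent's own scatter. Confirm any such strain by complementation on agar.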